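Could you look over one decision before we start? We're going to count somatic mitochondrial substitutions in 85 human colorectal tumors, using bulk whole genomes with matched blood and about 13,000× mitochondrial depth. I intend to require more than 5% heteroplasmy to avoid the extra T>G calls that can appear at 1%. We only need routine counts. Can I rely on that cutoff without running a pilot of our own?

Yes. In bulk human tumor genomes like yours, 5% gives the expected mitochondrial spectrum, so it needs no pilot. It is going lower that would need a spectrum comparison, since depth and careful filtering do not reliably exclude the extra, possibly artifactual T>G calls.

Keep calls shared by Mutect2 in mitochondrial mode and a SAMtools mpileup-based tumor-normal caller. Drop positions 513–525 and 3105–3109. Require above 5% in tumor, below 1% in blood and at least two supporting tumor reads on each strand. Then publish your counts as mutations above 5% heteroplasmy.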